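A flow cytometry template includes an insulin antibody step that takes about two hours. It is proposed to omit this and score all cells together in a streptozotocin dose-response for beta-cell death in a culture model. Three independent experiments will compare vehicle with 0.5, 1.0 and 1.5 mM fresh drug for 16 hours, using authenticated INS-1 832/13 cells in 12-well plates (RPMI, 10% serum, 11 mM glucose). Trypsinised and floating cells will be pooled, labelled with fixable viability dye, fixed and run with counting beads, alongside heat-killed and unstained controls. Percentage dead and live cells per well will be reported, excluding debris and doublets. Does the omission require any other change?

The viability dye reports that a cell's membrane was permeable at the time of staining, and it says nothing about what kind of cell that was. Calling the result beta-cell death therefore depends on something else supplying the identity. In dispersed islets the insulin antibody does that job, because alpha, delta and other cells would dilute the response. Here the culture supplies it, since INS-1 832/13 is a clonal beta-cell line and yours is authenticated. There is no second cell type for the gate to remove.

Insulin content can vary within the line and drift with passage, so scoring everything may include some weakly expressing cells. They are still part of the model, and each experiment compares doses with its own vehicle. Gating on insulin could even distort the answer, because injured or dying cells can lose insulin and drop out of the population in which you are counting deaths.

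The remaining question is whether the dead cells reach the cytometer and are recognised. Detached cells would be lost with the medium, but you are pooling them with the trypsinised ones. Cells that have disintegrated will be excluded as debris, which can understate percentage death, but the beads give live cells per well, so the loss still shows. A fall in that number can also reflect slower proliferation, and having both measures helps you interpret it. Early apoptotic cells with intact membranes will score as live, as they would have with the antibody included.

Nor does anything else in the procedure rely on the omitted step. The dye goes on before fixation and needs no permeabilisation, the heat-killed and unstained controls set its gate, and debris and doublets are excluded by scatter. Fresh drug deals with streptozotocin's instability in solution, and three independent experiments provide the replication.

No other change is required. Drop the insulin step and run the dose-response as described.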